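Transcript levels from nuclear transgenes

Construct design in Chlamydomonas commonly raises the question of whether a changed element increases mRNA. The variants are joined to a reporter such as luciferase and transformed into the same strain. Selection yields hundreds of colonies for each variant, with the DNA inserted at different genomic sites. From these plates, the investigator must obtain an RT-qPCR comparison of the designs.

Pooling everything seems to average out insertion sites, but often collects mainly non-expressers. RT-qPCR may then miss differences that luciferase readily shows. Screen equally many clones per design for activity, initially about 160, and report the proportion positive, which varies from below 5% to roughly 80%. Where positives are few, prepare RNA from each design's top five and describe the result as comparing top expressers. This advice has narrow support, and results differ between laboratories. Check locally that transcript signal clears parental and no-reverse-transcriptase controls and agrees with reporter activity.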